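To estimate a membrane's stiffness, simulators analyse the ripples that its two layers make together. I've been reading that a box big enough for a coarse model can be too small for an all-atom one, whose layers move in concert only over longer distances. Too few useful ripples then fit inside.

Another piece concerned growing human liver cells in rodents, whose own livers are injured by withholding a protective drug. Weight loss signals when to restore it in mice, but comes too late for many rats, probably because they decline faster. In each case, a working limit belongs to the system on which it was set.

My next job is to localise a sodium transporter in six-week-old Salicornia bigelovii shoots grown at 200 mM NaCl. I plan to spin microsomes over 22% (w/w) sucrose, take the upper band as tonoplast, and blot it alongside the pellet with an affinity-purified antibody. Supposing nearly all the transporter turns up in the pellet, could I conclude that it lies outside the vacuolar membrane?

I'd be naming fractions by a dividing line drawn for other plants. My cushion corresponds to the box size and the weight trigger, and the property I'm assuming unchanged is density. That assumption fails here: this shoot tonoplast is estimated at 1.11–1.13 g/mL, or 26–31% sucrose, against the cushion's 1.09. A true tonoplast protein would mostly sink too, so I could wrongly exclude its real home.

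The pellet result would therefore settle nothing, since tonoplast needn't be the lightest membrane. I'll spread the microsomes on continuous 20–45% sucrose, at 100,000 × g for about 14 hours at 4°C, and take twelve fractions for refractometry. Each gets blotted for my transporter, V-ATPase, and plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial markers. A profile clearly separate from V-ATPase would argue for another location. Any later step gradient will have one layer on each side of the V-ATPase density I measure.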